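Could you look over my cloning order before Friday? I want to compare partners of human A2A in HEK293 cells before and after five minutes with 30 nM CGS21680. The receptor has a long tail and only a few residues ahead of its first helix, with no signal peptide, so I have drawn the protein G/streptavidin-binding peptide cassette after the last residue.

Move the cassette to the N-terminus, which preserves wild-type cAMP signalling despite being short and lacking a signal peptide. On the tail, long as it is, expect roughly twentyfold weaker agonist potency with deceptively normal antagonist affinity. Your 30 nM treatment could then do little.

Order two protein G domains, a TEV site, streptavidin-binding peptide and full-length A2A, in that sequence. Before purifying, run complete CGS21680 cAMP curves on about three clones and untagged controls of similar Bmax. Look for comparable maxima and a tagged-to-untagged EC50 ratio near one.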